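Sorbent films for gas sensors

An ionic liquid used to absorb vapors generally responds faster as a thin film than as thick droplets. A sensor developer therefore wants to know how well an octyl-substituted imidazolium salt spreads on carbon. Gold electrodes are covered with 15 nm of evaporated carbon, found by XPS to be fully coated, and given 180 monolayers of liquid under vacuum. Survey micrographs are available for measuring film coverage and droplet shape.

These measurements describe carbon only if the coating has outlasted the deposition. Ionic liquids can detach thin evaporated carbon, even where a spectrum taken beforehand showed full coverage. On indium tin oxide, a 20 nm layer can be expected to open at around 100–200 monolayers, depending on the liquid. That guidance is mainly qualitative, and the limit on gold must be found directly.

Dose coated and separate uncoated electrodes at 25, 50, 100, 150, and 200 monolayers, keeping an undosed example of each. Search pinholes and gaps by SEM at 20,000–100,000× for gold grains, withdrawn carbon, and nanodroplets. Do this even when the film looks continuous. AFM steps near 15 nm strengthen the case for damage, as does a returning gold signal in XPS, but liquid may mask that signal.

Leave out damaged areas and coating edges, then compare the surfaces at an equal dose below the onset of failure. Allow for differences in roughness and for a possible wetting layer. If 180 monolayers exceeds the limit, the original micrographs characterize an altered electrode.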